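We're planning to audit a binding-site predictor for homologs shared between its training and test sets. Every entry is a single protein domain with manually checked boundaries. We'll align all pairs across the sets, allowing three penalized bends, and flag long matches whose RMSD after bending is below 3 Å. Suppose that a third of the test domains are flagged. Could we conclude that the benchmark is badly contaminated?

Matches through stray neighbouring domains are a common worry in such audits, but your checked boundaries dispose of that.

The part I'd question is measuring resemblance after one item has been deformed towards the other. Differences in global organisation get absorbed by the deformation, leaving local similarities that even unrelated items possess.

Each test domain will meet many unrelated training domains containing similar short fragments. Bending greatly reduces the RMSD of such pairs, and neither your limit nor your penalty abolishes that. The flagged third could therefore include many innocent domains. You might condemn a sound benchmark, or discard valuable test cases.

To get a more defensible count, preserve each alignment's matched residues and undo all its bends. Superpose the original Cα coordinates with one rotation and translation, and compute RMSD across every match, including the poor ones. Don't simply reuse 3 Å. Calibrate RMSD − mN, where N is match length, on known homologs and decoys at the sensitivity your audit needs. Then use held-out decoys to estimate how many false flags a search this large would still produce. Base any claim of contamination on the excess that remains when the flexible matches are scored rigidly.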